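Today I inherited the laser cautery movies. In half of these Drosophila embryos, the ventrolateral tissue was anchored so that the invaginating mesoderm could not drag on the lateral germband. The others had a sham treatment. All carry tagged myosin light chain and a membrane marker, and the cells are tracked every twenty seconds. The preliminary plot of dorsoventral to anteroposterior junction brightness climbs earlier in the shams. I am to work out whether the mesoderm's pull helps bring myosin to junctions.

Above all, I need each cell's polarity amplitude, regardless of direction, before I average anything. The pull could swing already bright junctions towards the dorsoventral axis, giving the shams their head start with no added myosin. That brightness ratio cannot tell the two explanations apart.

For every cell and frame, I'll fit mean junction intensities to I(θ) = m + a·cos2θ + b·sin2θ, with θ measured from the anteroposterior axis, and take A = √(a² + b²). I mustn't pool a and b first, because cells pointing different ways would cancel and alignment would creep back in.

To make the groups comparable, I'll set time zero at extension onset and verify it against the first lateral ectoderm divisions, provided cautery leaves those alone. I'll confirm equal reporter dosage and imaging settings. Then I'll plot cell elongation, cell orientation and junction orientation to see when the geometry diverges.

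My main comparisons will be A and dA/dt over time, with each embryo counted once and mean junctional density alongside. Noise alone gives a positive A, so I'll shuffle intensities among each cell's junctions and refit to find each group's floor.

Alignment gets its own figure, showing the absolute value of δ = ½·atan2(−b, −a), the enriched junctions' departure from dorsoventral. Beside it goes the projected score, A·cos2δ, which a 30° departure halves. If the groups separate only after projection, that points to alignment.

I also want rates of length and intensity change on junctions parallel to the pull. Recruitment by stretch predicts that they gain density faster while lengthening than their unstretched counterparts at the same stage. Equal density despite stretching would suggest compensation for dilution.

The evidence on this is limited and differs between labs, so I'll let these checks decide for our embryos. Even if the amplitudes overlap, I'll give confidence intervals, since a small mechanical response could remain.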